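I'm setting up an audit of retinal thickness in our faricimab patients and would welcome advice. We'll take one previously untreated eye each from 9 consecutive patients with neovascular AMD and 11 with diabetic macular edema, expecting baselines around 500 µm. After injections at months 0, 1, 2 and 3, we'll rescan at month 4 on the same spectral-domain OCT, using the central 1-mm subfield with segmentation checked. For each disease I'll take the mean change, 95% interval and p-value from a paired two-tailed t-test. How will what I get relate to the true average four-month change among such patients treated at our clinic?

It helps to put the likely signal beside the noise. From baselines near 500 µm, you might see thinning of roughly 150–200 µm, with a between-patient standard deviation of perhaps 100–150 µm. Repeat scans on one instrument with checked segmentation differ by around 10 µm, so measurement error adds little. Month 4 also falls about a month after the last injection, while the drug is still active.

The main statistical question is whether so few eyes can support a t-test. Thickness cannot fall much below roughly 250–300 µm in most eyes, so the most swollen ones can change most, which skews the differences. That floor is part of the real response, and skew does not bias a sample mean. Moderate skew might reduce the interval's coverage from 95% to the low 90s. To overturn the conclusion, you would need an extreme eye, such as one with a large new haemorrhage, which would be obvious on a plot of individual changes. With my rough figures, the standard error is 30–50 µm and t is typically around 4 or 5, comfortably beyond the thresholds of 2.31 and 2.23.

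Regression to the mean could contribute if patients tend to present at their worst. However, you are enrolling consecutively and asking about the change in such patients, so that contribution belongs in your target. It would matter if you attributed every micrometre to faricimab.

Provided you rescan essentially everyone, each mean should be an approximately unbiased estimate of your clinic's true average four-month change. Expect 95% intervals of roughly ±75–115 µm for AMD and ±65–100 µm for diabetic edema, covering the truth at close to the stated rate. Both groups will probably show significant thinning, with its size only loosely pinned down. Your analysis is sound as planned.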